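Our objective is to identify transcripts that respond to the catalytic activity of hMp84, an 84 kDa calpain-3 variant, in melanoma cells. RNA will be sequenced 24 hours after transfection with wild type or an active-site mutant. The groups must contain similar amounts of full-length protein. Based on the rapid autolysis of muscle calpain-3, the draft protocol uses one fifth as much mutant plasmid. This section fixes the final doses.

An inactive protease can still be cut by other enzymes, and in melanoma cells mutant hMp84 should give roughly the same full-length signal and fragments as wild type. Reducing its plasmid fivefold would therefore probably confound activity with abundance throughout the RNA comparison.

We will start with equal doses. Because the supporting evidence is only qualitative, we will first blot both constructs at 24 hours, examining attached and floating cells separately. Doses will change only if the 84 kDa signals, normalized to total protein, differ reproducibly. Inactivity will be verified by substrate cleavage.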